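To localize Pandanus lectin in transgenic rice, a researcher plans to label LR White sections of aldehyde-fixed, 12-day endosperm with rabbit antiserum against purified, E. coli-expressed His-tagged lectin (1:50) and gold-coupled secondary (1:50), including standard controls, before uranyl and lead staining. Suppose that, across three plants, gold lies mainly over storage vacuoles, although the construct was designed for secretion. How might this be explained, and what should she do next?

The obvious reading is that the lectin enters the secretory pathway but ends up in storage vacuoles. A signal peptide only ensures entry into the endoplasmic reticulum. At 12 days, endosperm is sending large amounts of glutelin and globulin to these vacuoles, and the lectin could travel with them by aggregating with storage proteins or binding glycoproteins. It may also carry its own vacuolar sorting signal, as many plant lectins do.

Could the gold simply be marking native storage material? That would require the antiserum or conjugate to bind vacuoles that contain no lectin, which is what the standard controls test. A sticky conjugate would label sections without primary antibody, background rabbit antibodies would show up with preimmune serum, and cross-reaction with a rice protein would label untransformed endosperm. The immunogen was also made in E. coli, so it would not have raised antibodies against plant glycans, a common source of false labelling. With those controls at background, this explanation falls away.

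She should next count gold particles per unit area over vacuoles, ER-derived protein bodies, Golgi and cell wall in each plant. She can then inspect the sequence for a candidate sorting propeptide and compare localization in leaf or callus. Secretion there would point to endosperm-specific routing, whereas vacuolar delivery would suggest an intrinsic signal, testable by deletion. The reading that holds is real vacuolar deposition, despite the construct's design.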